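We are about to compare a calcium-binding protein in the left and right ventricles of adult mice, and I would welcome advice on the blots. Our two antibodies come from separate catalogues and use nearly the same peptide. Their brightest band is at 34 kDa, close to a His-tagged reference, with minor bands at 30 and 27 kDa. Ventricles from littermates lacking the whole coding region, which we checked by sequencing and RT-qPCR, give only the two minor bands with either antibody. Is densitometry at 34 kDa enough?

Yes, ordinary densitometry of that band will answer your question. Near-identical peptides can produce antibodies with a common off-target, and a slow-running tagged reference can then appear to confirm it. That is a concern when nothing ties the signal to the gene. Your null littermates provide that link in the very tissue you will measure, using both reagents. There is no call to buy another antibody or clone an untagged reference, and the minor bands can be left out as probable cross-reactions.

Put your effort into sampling and measurement. Dissect the two free walls consistently, freeze them promptly and extract them in the same buffer. Use serial dilutions of pooled extract to select a loading amount in the linear range. Place each animal's left and right samples in neighbouring lanes, and keep exposures below saturation. Normalise the background-subtracted 34 kDa signal to total protein, since a housekeeping protein may itself vary between chambers. Finally, analyse the values as pairs, with the mouse as the unit of replication, and give the left-to-right ratio with a confidence interval.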